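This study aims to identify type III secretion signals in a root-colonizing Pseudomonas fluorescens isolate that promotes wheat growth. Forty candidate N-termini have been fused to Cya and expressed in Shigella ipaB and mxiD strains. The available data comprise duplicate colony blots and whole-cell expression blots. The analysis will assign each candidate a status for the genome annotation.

Every fusion lacking an ipaB-specific halo will be retested in liquid culture, because plates can miss secreted fusions. Pellets and concentrated supernatants from both strains will be immunoblotted, with lysis and secretion controls for each construct.

Calls will rest on (S/c)/(S/c + P), where S and P are unsaturated supernatant and pellet intensities and c is their ratio of loaded culture volumes. As no validated cutoff exists, known secreted and non-secreted fusions will provide benchmarks. A positive will require a clear share released only by ipaB. Traces from highly expressed fusions will not qualify.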